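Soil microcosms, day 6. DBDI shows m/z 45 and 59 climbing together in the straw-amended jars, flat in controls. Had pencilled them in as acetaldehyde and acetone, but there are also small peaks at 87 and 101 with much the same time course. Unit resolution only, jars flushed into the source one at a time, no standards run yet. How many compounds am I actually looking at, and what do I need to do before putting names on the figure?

Possibly anywhere from two to four or more, but my working guess is four, because 87 and 101 aren't the simple proton-bound dimers, which would fall at 89, 103 (mixed) and 117. They fit protonated diacetyl or C5 carbonyls, and pentanedione or C6 carbonyls, all plausible from straw. However, each is also 42 above one of your main peaks, so source products remain possible. Shared time courses prove little when everything follows microbial activity.

The quickest test is to run acetaldehyde and acetone standards, separately and mixed, at matching intensity and humidity. If 87 and 101 appear, the source can make them. Also dilute one jar's headspace stepwise at constant total flow and humidity. Independent compounds should fall roughly in proportion, while products of two analyte molecules fall faster. Run sterilised straw and a humid blank too.

Before naming anything, collect headspace for GC-MS with standards, or use DNPH cartridges and HPLC for these small carbonyls. That separates acetone from propanal, which accurate mass cannot. Sample now, while the signals are strong. MS/MS can help show whether the heavier ions fragment to 45 or 59. C5 and C6 ketones can do that in an active-capillary source if the gas is very dry, which makes protonation more energetic. Moist soil should prevent it, but if you dry the sample stream, humidify it and see whether 87 and 101 grow at their expense.

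Until then, label the traces by m/z, with acetaldehyde and acetone marked as tentative and the other two unassigned.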